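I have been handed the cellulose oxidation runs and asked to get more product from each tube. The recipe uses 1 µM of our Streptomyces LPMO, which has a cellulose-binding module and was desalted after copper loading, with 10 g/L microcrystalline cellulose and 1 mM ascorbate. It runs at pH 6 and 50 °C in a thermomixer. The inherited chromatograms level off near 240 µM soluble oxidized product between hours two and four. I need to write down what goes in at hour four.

What stands out is 240 µM product from 1,000 µM ascorbate. At about one ascorbate per cut, I can account for only a quarter of the reductant. Side reactions and oxidized sites on the solid will explain some more, but I have no grounds to call it spent. The protein may have died first, since oxidative damage can occur far below its melting temperature.

My reflex would be to top up both. However, a second full dose of ascorbate could leave me with less product than enzyme by itself, probably by generating peroxide that attacks the replacement LPMO. That mechanism is inferred, and I don't know how sensitive our protein is.

So I will divide a stalled batch five ways: untouched, enzyme only, ascorbate only, enzyme with ascorbate, and cellulose with ascorbate, all at the original doses. After 20 hours I will filter, digest with endoglucanase and quantify oxidized dimers and trimers, allowing for dilution.

My provisional instruction is 1 µM copper-loaded enzyme and nothing else. Ascorbate goes in only if it improves on that.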